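When either of two supports can maintain an outcome, removing one tells us little about its normal contribution. Consider a fragment of the protein Alix, which grips its partner Gag at two places. A mutation can destroy one grip while the pair still come out of an extract together. The damage becomes visible when the partner is trimmed to remove the other grip. In general, a support is best tested with its alternative taken away.

**Worked case.**

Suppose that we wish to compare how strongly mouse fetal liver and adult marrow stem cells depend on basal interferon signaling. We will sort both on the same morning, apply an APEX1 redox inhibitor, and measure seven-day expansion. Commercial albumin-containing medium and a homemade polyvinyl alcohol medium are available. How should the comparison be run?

Expansion, like recovery of a protein pair, looks the same whichever support maintains it. The inhibitor breaks one grip, and cytokines accumulating in the well could provide the other. Dependence would then be understated, and whichever population secreted more might falsely appear less dependent. Unlike a binding site, however, this alternative cannot be cleanly cut away, so we must reduce it and verify the reduction.

Albumin-containing media drive differentiation and inflammatory secretion in mouse stem cell cultures, and can hide interferon-linked requirements even at increased doses. Cytokine compensation is probable but unproven, and fetal cells may differ. Make the main comparison in albumin-free medium with 0.1% polyvinyl alcohol, 10 ng/ml SCF and 100 ng/ml TPO, keeping matched albumin cultures alongside. Measure CCL5, IL-1β and IFN-β for both populations. Divide each absolute stem cell count by its own vehicle control, and interpret an unchanged yield only after confirming that cytokines stayed low.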